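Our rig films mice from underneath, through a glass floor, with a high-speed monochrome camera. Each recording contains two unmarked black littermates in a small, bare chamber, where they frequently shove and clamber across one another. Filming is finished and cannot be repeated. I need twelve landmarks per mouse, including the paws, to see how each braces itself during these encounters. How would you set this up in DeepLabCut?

I would draw identity markers onto the videos, then estimate the full poses in a single-animal project. From below, just as from above, multi-animal mode has to group detections into bodies and connect them through time. Shoving makes it lose points and exchange mice, and a much larger training set is unlikely to cure that. Single-animal mode outputs all named points, but needs something visible to tell your mice apart.

1. Run a preliminary multi-animal tracker with about six points per mouse. Tracking just two can fail.

2. Correct its identity swaps, then draw two of the points per mouse onto a color copy of each video, cyan for one and magenta for the other. The markers can be imperfect, and having roughly three quarters right may be enough. In future recordings, tags that your camera can distinguish would save this work.

3. Start a project with `multianimal=False` and 24 parts, such as `cyan_left_forepaw` and `magenta_left_forepaw`. This is the essential step. Draw no skeleton links between mice.

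4. Label both mice according to their markers, favoring encounters. Use marked videos for both training and prediction.

5. Grow the training set by about 200 frames at a time until held-out performance settles. Budget for several hundred.

6. Annotate unseen clips with the mice together and apart. Count predictions with the right mouse and landmark that fall within, say, a paw's width. Divide by all annotated points for target match, and by predicted points for prediction match. Decide on target match, because only it penalizes gaps.

7. Count wrong positions, wrong parts and wrong mice separately, since the first two can rise. Review jumps and unrealistic body lengths, and cut periods when a mouse is absent.

Support comes from limited work in version 2.2.3, so compare against multi-animal output on your clips. If a false paw position harms your analysis more than a missing one, that mode may still be preferable.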